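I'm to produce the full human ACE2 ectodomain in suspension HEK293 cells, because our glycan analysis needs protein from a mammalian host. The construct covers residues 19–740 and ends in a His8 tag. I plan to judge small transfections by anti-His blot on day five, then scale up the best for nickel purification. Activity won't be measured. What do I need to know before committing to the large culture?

I can't let anti-His alone judge these cultures. In Sf9 cells, this ectodomain with a TEV site and His10 tail removes its own tag by the 96-hour harvest, so good secretion looks poor. My host and tag differ, and whether it happens here is an open question.

I'll grow small cultures with and without 1 mM EDTA, then blot the supernatants with anti-His and an antibody to the catalytic domain. Purified T371W, the pocket mutant that keeps its tag, will be my control.

Little ACE2 in the untreated culture means I work on expression. If both His-to-ACE2 ratios match the control, I keep my construct and omit EDTA. If both stay low, I try T371W or an N-terminal tag. A low ratio that rises with EDTA shows tag loss, though it won't tell me which enzyme is responsible.

In Sf9, the mutant gives about 10 mg/L, while EDTA cultures give a tenth of that or less. Since I need no activity, that last blot pattern will send me to T371W without EDTA.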